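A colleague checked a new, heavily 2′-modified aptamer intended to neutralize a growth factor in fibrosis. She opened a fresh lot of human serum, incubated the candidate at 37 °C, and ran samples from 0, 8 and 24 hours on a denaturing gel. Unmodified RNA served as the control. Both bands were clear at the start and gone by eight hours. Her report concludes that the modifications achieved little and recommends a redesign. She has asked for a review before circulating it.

Repeat the experiment with a clinically validated aptamer beside the candidate in at least three separate human sera. Her lot may be unusually reactive, shortening half-lives tenfold or more, and might erase an approved drug's oligonucleotide by eight hours too. The RNA control cannot reveal this, because almost any serum destroys it.

Pegaptanib's oligonucleotide would serve, with PEG status and end protection matched. She should include her present lot, avoid heat-inactivated sera, and treat both molecules identically. Her schedule also cannot distinguish a half-life of ten minutes from one of an hour. It needs a prequenched zero and added points at 5, 15 and 30 minutes and 1, 2 and 4 hours.

She can then fit the full-length signal to exp(−kt), obtain half-lives as 0.693/k, and tabulate candidate over comparator for each serum. Redesign is warranted if the candidate repeatedly falls short. Keeping pace in the harshest serum, with sufficient lifetime elsewhere and preserved binding, supports continuing. This guideline rests on limited evidence, so borderline ratios deserve independent repeats.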